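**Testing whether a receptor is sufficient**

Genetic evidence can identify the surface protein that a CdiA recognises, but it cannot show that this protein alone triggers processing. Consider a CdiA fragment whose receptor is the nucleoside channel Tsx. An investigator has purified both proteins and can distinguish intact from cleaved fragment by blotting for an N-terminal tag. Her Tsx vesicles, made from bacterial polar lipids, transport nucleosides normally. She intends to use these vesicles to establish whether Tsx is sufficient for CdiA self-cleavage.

The vesicles have been validated only for the receptor's own job. Transport says little about whether a docked CdiA can enter the bilayer. BamA illustrates the distinction: E. coli polar extract supports its barrel-folding activity, yet fails to support cleavage of a CdiA that binds it. A blank result with Tsx could likewise reflect the lipid alone.

Begin instead with DMPC, the saturated C14 phosphatidylcholine, and prepare matched vesicles with and without receptor. Add 1 µM CdiA, freshly diluted from urea, to about 2.5 µM reconstituted receptor. Keep the mixture at 25 °C for four hours, and express the cleaved band as a fraction of both bands together.

Fear of spontaneous insertion into a thin bilayer should not rule out DMPC. In the BamA system, background is around a tenth, whereas the receptor drives most of the protein to cleave. DMPC's resemblance to the outer membrane in thickness is a plausible but unproven explanation.

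The evidence covers only one BamA-binding fragment. For Tsx, follow up by varying headgroup and chain length, always retaining the receptor-free control.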